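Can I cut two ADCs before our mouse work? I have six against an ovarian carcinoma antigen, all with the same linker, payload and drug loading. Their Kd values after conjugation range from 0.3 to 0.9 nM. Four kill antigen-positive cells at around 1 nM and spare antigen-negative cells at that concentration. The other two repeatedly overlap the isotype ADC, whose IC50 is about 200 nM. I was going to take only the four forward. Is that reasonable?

Best answer: Start by comparing each Kd with the concentration at which the isotype kills. Occupancy there is roughly C/(C + Kd), with C set to the isotype IC50. For your weakest binder, that is 200/200.9, or over 99%. You can go ahead and drop the two.

Overlap with the isotype misleads when a moderate-affinity, fast-dissociating antibody carries a payload that kills nonspecifically at concentrations well below its Kd. The cells then die before much antigen is occupied, and a conjugate that might be the best in a solid tumor looks inactive.

All six of yours are subnanomolar binders, and background killing needs a concentration over two hundred times any of their Kd values. The two failures had a wide range in which to occupy the antigen and show targeted killing. Their inactivity points to a real delivery problem, such as poor internalization or trafficking.

Take the other four into xenografts with the isotype ADC, assuming they pass routine quality checks. Include reduced doses, watch for regrowth, and choose on durable control and tolerability.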